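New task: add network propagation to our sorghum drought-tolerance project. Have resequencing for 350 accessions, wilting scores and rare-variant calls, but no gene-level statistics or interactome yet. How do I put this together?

I'd build gene scores first, then run Hierarchical HotNet on the sorghum STRING network.

1. Calculate one adjusted wilting value per accession, accounting for trial, block and flowering time, since maturity can masquerade as tolerance.
2. Annotate variants with SnpEff. Start with loss-of-function and missense variants below 5% frequency, keeping genes with at least five carrier accessions.
3. Run SMMAT in the R package GMMAT, with a kinship matrix and three to five principal components from common variants in your resequencing. Check the QQ plot, because sorghum's strong population structure can produce convincing false modules.
4. Download STRING edges scoring at least 700, relaxing to 400 if coverage is poor. Match identifiers early, since Sobic and SORBI names differ.
5. Use -log10 p as heat, without a significance filter, since near misses supply the extra power. If you use HotNet2 instead, heat only genes at FDR below 0.5, or the top 20 if fewer pass, because long lists let null genes join modules. A trait this polygenic may need more, so check which modules persist as you lengthen the list.
6. Assess modules against about 1,000 degree-matched score permutations, then confirm the best using null phenotypes simulated with the same kinship.

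Check that each module spans several loci, because linked genes and tandem duplicates can count one signal repeatedly.

If STRING covers too few genes, build a coexpression network from public sorghum drought RNA-seq. If rare-variant signal is weak, as it may be with 350 accessions, add common-variant gene scores from a mixed-model GWAS.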